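Can a cell sorter work perfectly and still deliver the wrong cells? A two-marker rule that isolates the precursors of nerve-supporting cells from spinal cord yields mostly neurons when applied to part of the embryonic rat forebrain. Those neurons happen to have the same surface profile, so the machine reports excellent purity. A marker rule can only be trusted against the cell types it was tested on.

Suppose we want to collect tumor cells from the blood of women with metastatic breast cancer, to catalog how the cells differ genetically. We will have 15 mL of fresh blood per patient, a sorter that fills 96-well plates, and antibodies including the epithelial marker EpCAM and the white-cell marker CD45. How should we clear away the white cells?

The tempting answer, discarding everything with CD45, again lets a surface label settle identity. Just as neurons pass for precursors, some tumor cells pass for white cells, possibly because they pick up CD45 from vesicles that white cells shed. This time the lookalikes are the cells we want, and our catalog could miss whatever variants they hold.

So avoid both CD45 depletion beads and a CD45-negative gate. Flag white cells with a lineage cocktail against CD3, CD14, CD16, CD19, CD20 and CD56, and collect cocktail-negative, EpCAM-positive cells, merely recording their CD45 in another channel. This rescue is partial, because some tumor cells carry CD3, CD14 or CD16 too. Sort cocktail-positive, EpCAM-positive events separately, image them to exclude stuck-together pairs, and look for tumor-like DNA gains and losses before admitting or rejecting them.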